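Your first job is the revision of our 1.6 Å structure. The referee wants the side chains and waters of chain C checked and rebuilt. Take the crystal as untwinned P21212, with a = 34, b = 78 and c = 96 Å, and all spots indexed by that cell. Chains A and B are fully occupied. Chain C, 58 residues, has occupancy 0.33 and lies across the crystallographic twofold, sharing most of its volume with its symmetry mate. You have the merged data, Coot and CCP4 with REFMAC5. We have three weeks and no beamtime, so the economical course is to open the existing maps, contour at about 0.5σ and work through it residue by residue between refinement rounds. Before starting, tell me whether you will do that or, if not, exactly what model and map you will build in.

The existing maps would serve if chain C were merely weak, since a third of a molecule can be legible at 1.6 Å. But they have the crystal's symmetry, so wherever C overlaps its mate they show two equally weighted structures superimposed. Lowering the contour reveals both, and a convincing side chain or water could be the mate's backbone.

Refining in a lower space group will not separate them. With no twinning and no unindexed spots, the evidence points to random choice between orientations, with about 34% of sites empty, so the merged data contain nothing to favour either copy. An ordinary omit map also fails, because deleting C deletes its mate from the calculated reference, and both return in the difference density. What is needed is a reference that contains the mate but lacks the copy being built. That requires lower symmetry for the map calculation alone.

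Such a subtraction is only as good as the model. Errors in the mate will leak through, and residual peaks will still appear at both symmetry-related positions. The solvent mask may also distort weak features by treating partly empty space as solid protein. These risks call for iteration and conservative building, but are preferable to reading two chains at once.

The rebuilding will therefore not use the existing maps. After refinement in P21212, the model and the 2mFo−DFc coefficients will be expanded to P1, and the calculated density of the overlapping mate and its waters, at occupancy 0.33 and on the same scale, will be subtracted. One copy of C will be built in that map, starting near 0.3σ of the original map. Each round of edits will return to P21212 for REFMAC5 refinement with the original free set, and the subtraction will then be regenerated. Doubtful side chains and waters will be kept only if they reappear after omission from both copies and refinement. Confidence is high that this is the better map, but only moderate that many waters will prove defensible.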